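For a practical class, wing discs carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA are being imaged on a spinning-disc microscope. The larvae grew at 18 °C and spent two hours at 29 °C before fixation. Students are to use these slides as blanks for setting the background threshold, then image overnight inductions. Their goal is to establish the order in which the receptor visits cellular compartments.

The supposed blanks have had two hours of induction, which can be enough for detectable expression.

**What might they contain?** Expect isolated posterior cells with tagged Notch in perinuclear endoplasmic reticulum puncta. Judge background from anterior cells instead.

**How would you check?** Take high-magnification stacks through the whole cell height and co-stain for Calnexin, since onset may vary and the puncta resemble endosomes.

**How can this reveal the route?** Pulse for two hours, return larvae to 18 °C, and fix hourly, following new protein in single cells. Overnight induction fills several compartments together, obscuring their order.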